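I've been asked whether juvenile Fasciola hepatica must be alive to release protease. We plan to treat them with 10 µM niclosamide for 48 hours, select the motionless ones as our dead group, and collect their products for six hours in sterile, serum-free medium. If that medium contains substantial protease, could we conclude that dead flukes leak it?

Serum enzymes would be the usual worry, but this medium has no serum. What bothers me is that a group is defined by an outward sign, while the conclusion concerns a state further along. Whenever the sign can appear without the remaining steps, the group includes cases that never got there. In gene editing, a reporter with its own promoter can light up cells that make almost none of the corrective protein, possibly because it suppresses the gene's promoter.

My reporter is stillness, and it will overstate death. I could be attributing leakage to corpses when living flukes supplied the enzyme.

Juveniles fully immobilised by niclosamide can live for days, even at around a thousand times the motility IC50, so for now I can only call this group immobilised. After collection, I'll wash those same animals and stain them with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in darkness. Any green-only flukes disqualify a well. I'll also stain sister wells before collection, and use the word "dead" only if the treatment already leaves them all red without green.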